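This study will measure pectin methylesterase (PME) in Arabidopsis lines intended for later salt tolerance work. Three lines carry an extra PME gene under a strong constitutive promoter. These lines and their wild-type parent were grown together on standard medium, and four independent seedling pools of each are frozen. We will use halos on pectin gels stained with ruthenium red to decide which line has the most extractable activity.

Extracts will be compared directly on unsupplemented gels. That design can fail when a treatment such as NaCl stimulates existing enzyme, because extraction replaces the ions responsible. One then needs NaCl-free extraction, salt in the gel and a check of wall methylesterification. Here the plants shared one medium and were built to differ in enzyme abundance, which carries through extraction.

We will load 5 µg protein per well in equal buffer volumes, include boiled controls, and incubate overnight at 37°C. Lines will be ranked by halo area relative to wild type, with pools as replicates.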